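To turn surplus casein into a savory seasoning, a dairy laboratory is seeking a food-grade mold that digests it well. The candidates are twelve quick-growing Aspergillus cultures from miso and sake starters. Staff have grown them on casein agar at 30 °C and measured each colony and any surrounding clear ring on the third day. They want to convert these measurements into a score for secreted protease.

A ring is the gap between two moving fronts. The digestion front lies at radius H/2 and depends on enzyme amount, diffusion and time. The hyphal front lies at C/2 and depends on growth. The visible width is therefore

W = (H − C)/2,

with zero recorded whenever no clearing extends past the colony. For a given digestion front, each extra millimeter of hyphal advance removes a millimeter of ring. Once W reaches zero, no arithmetic can recover the secretion. Measuring younger colonies reduces C, but also leaves less enzyme to produce H.

The fronts respond differently to cold, however. At 4 °C the hyphae essentially stop, whereas existing enzyme still diffuses and cuts casein slowly. With C fixed, any further advance beyond the margin adds to W. The procedure follows from this.

1. Prepare replicate plates of identical depth and nitrogen source, leaving out nitrate. Include skim milk plates, since weak producers may clear milk but not pure casein.
2. Inoculate each with about 1,000 conidia in one spot.
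3. Allow 3 days at 30 °C for growth and secretion, then outline and photograph the colonies.
4. **Transfer every plate to 4 °C for 7 days**, guarding against drying. This is the stage that uncovers the ring.
5. On day 10, flood the casein plates with 0.4 M trichloroacetic acid, wearing gloves and goggles. This precipitates intact protein and ends the assay.
6. Measure C and H, and report both with W.

Evidence for this schedule is limited, so rehearse it and take photographs during refrigeration. Colonies must remain within their outlines, a known producer must form a ring, and uninoculated agar must stay opaque. Shorten growth if the plates become crowded, and use another assay for molds that keep spreading. Because H depends on time, apply one final schedule to all candidates.

W also reflects enzyme mobility and activity in the cold, and it may not separate close competitors. Make the final choice by testing supernatants at the pH and temperature of the seasoning process.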